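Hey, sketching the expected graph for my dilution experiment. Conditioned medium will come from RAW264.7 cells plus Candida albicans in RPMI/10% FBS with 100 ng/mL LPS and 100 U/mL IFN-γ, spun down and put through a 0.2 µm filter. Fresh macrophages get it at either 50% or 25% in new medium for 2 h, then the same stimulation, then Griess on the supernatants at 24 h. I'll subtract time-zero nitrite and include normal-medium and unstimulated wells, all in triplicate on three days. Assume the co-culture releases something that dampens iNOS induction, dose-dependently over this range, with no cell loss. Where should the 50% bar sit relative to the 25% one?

Let's follow what travels with the conditioned medium. Spinning and filtering remove cells but leave much of the LPS and IFN-γ, along with macrophage cytokines, so our pretreatment also starts stimulation early. If that medium stays on, we have at most 150 versus 125 ng/mL LPS, with the same proportions for IFN-γ. That is a small difference near the response plateau, and both groups get the same two-hour head start. It could lift both bars against normal medium, but would reverse them only if the inhibitor's dose response were very shallow.

Could the medium hide nitrite? It would have to remove a sizeable share of tens of micromolar. We have filtered out the fungi and their NO-consuming enzymes, and nitrite is fairly stable in neutral medium, so that is unlikely. Inherited nitrite is handled by our time-zero subtraction, provided we measure each mixture separately.

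The medium is also partly spent, but at least half is fresh, and RPMI starts with about 1 mM arginine. Any modest nutrient shortage would push in the same direction as the inhibitor.

So we draw the 50% bar below the 25% bar, with both probably below the stimulated normal-medium control and unstimulated wells near zero. Twice the conditioned medium need not give twice the inhibition.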